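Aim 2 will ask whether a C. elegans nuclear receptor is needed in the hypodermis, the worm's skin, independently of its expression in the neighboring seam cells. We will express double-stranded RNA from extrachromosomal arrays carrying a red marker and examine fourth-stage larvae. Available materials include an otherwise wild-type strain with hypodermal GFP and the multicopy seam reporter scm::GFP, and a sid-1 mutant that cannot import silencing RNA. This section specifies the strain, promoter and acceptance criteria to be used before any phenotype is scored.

We will start with normal RNA transport, because in C. elegans a hypodermal GFP hairpin strongly silences hypodermal GFP without visibly dimming scm::GFP. Hairpins will use the hypodermis-only dpy-7syn1 promoter, since the obvious choice, native dpy-7, is weakly active in dividing seam cells.

As spread differs among laboratories, a GFP-hairpin pilot will compare both tissues in carriers and stage-matched non-carrier siblings at identical, unsaturated exposure. Seam dimming will trigger retesting in the sid-1 mutant. Sparing is unproven for endogenous genes, so we will count receptor transcripts by single-molecule in situ hybridization and accept lines with hypodermal loss and undiminished seam counts.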